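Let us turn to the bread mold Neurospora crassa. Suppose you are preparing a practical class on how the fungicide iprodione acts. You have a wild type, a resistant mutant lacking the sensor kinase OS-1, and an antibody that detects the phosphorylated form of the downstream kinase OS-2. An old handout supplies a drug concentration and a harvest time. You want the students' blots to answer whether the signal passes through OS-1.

Before you predict an empty mutant lane, ask how that concentration compares with what stops growth. Resistance tells you that the mutant can grow. It does not promise that its kinase will stay quiet, because a large excess of drug may find another way into the pathway.

So measure the wild-type IC90, the concentration that reduces growth by 90%, and divide the handout's dose by it. Then give both strains solvent alone and about 1, 10 and 100 times the IC90. With fludioxonil in Aspergillus fumigatus, signaling can require the sensor at the first two multiples yet partly bypass it at the third. Someone who looked only there would undervalue the sensor. We cannot assume the same boundary for another mold, drug or harvest time, which is why you run the series.

Compare each strain with its own solvent lane and with untreated wild type, and confirm with target transcripts. If the mutant stays flat, use another stimulus, such as salt, to check that its pathway can still respond. Draw your conclusion at the lowest doses that clearly activate wild type, and say how far upward it holds.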